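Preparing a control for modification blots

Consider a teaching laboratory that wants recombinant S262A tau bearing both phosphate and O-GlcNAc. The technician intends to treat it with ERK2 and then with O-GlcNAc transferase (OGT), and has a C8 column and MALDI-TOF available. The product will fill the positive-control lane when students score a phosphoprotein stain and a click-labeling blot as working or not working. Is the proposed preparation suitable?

Begin by deciding whether the product has to be enriched, because that determines whether the order needs changing. OGT modifies tau incompletely. When high sugar occupancy is required, C8 chromatography can enrich the unphosphorylated protein, whereas limited evidence shows no enrichment detectable by MALDI-TOF after phosphorylation. Such work is a reason to glycosylate, enrich and recycle before adding kinase.

Here the lane only has to give two positive signals, and molecules without sugar do not spoil either one. OGT still accepts phosphorylated tau. Indeed, heavy ERK2 phosphorylation increases glycosylation about 1.4-fold. The preparation can therefore follow the technician's order.

1. Set aside some untreated tau as a negative control. Incubate the rest at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C.

2. Heat the mixture and centrifuge it, keeping the supernatant, in which tau remains soluble. Desalt and lyophilize.

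3. Confirm phosphorylation by MALDI-TOF. Divide the increase in average mass by 80 Da to estimate the number of phosphates. Save a little of this material as a sugar-free control.

4. Incubate the phosphorylated tau at 0.83 mM with 10 µM OGT and 10 mM UDP-GlcNAc, at pH 7.6 and 31°C, for three days.

5. Heat at 75°C, centrifuge, and desalt the supernatant. Keep it as one batch, since there is no need to search for sugar-rich fractions.

6. Run the phosphoprotein stain and the click-labeling blot on the product alongside the saved controls. Check that the product gives a clear signal above the appropriate negative control in each.

The result is a mixture of modified forms and should be labeled as a qualitative control. That is all the class requires, so phosphorylate first as planned and omit enrichment.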